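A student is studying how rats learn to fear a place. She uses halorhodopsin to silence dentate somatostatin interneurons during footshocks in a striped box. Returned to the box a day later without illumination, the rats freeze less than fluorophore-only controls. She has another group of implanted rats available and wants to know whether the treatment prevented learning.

Silence the same cells again at test, in both the striped box and a distinctly novel one, before concluding anything about learning.

**1. Why is her original test insufficient?**

Silencing probably biases which cells store the memory, so retrieval may require silencing too. Both boxes matter because some manipulations restore freezing only in the training context.

**2. How should she test the next group?**

About 24 hours after training, she should record two minutes off, three on, and two off in each box, without shocks, using the training fibers and light settings. She should counterbalance box order and test natural recall afterward. She then compares percent freezing under light minus that in the first off period with identically treated fluorophore controls.

**3. What would reveal a hidden memory?**

Freezing would rise reversibly in either box, with no such rise before conditioning or in opsin rats shocked without light. Poor recall everywhere would fit impaired formation without proving it. The evidence comes from mice and varies between labs, so she must check it in rats.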